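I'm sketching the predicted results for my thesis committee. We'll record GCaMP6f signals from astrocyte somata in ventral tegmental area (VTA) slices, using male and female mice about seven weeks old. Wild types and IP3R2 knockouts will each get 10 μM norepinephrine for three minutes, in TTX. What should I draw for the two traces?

Your prediction depends on how completely one deletion disables a pathway. That can vary with location, because cells of the same type needn't rely equally on the same protein.

Experience from other brain regions would have you draw a flat knockout line. VTA astrocytes, though, can keep releasing stored calcium, probably via other IP3 receptors, and with that sketch in mind you might reject good recordings as failed knockouts.

Draw large oscillations for wild types and a low, lasting rise for knockouts, about a third as tall, with most cells responding in both. Label both as tentative: some preparations show no clear wild-type response even at 40 μM, and the disagreement between labs is unresolved. Tell the committee that you'll verify wild-type responses first, then compare shape, maximum ΔF/F0 and area during the first minute of the response, using a pre-drug baseline.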